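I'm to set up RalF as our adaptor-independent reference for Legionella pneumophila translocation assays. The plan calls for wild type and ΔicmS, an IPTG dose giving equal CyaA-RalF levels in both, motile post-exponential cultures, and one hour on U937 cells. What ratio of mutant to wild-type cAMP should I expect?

Most people would worry about unequal expression, but the chosen IPTG dose covers that. What I'm less sure of is treating a knockout as the loss of exactly one activity. A component may also hold up machinery used for other work, and then its advertised role gets blamed for the entire failure. I'm reminded of ATG2A, where mutants labelled defective in moving lipids may also be poor at holding membranes together.

RalF can do without the adaptor, but it still needs the coupling protein DotL, and without IcmS the ClpAP protease degrades DotL on entry into stationary phase. So I expect a ratio below one, though I can't say how far. Our reference would look adaptor-dependent, with the cultures perfectly matched for age.

I'll change the harvest, since Dot/Icm is functional well before the plateau. First I'll blot hourly samples of both strains to see when the mutant's DotL starts falling. Then I'll induce in early exponential phase for about 2.5 hours and collect in late exponential phase, ahead of that point. The ratio should then be close to one. If it's still low, I'll harvest sooner.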